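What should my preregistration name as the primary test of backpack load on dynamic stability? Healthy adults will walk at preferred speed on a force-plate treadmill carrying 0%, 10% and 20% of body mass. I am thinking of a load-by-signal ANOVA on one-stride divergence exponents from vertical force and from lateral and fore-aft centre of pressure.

Log divergence rises rapidly for about 0.5–0.75 stride in vertical force, 1.5–2 in lateral centre of pressure and longer in fore-aft. Whatever produces that spread, one stride measures different parts of the curves, so your interaction could partly reflect the window.

Before registering, plot pilot curves to their plateaus at each load. Fitting over 10–90% of the maximum is workable, if not demonstrably more reliable. Try first crossings of 10% and 90% of the start-to-maximum rise. If those fits cover the rises, register that definition and your curve length for the primary ANOVA, with one-stride slopes as a sensitivity analysis.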